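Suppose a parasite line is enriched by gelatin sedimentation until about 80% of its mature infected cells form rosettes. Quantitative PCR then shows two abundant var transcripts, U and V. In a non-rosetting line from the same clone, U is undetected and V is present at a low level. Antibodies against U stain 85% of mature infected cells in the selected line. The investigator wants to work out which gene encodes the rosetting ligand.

Start from the fact that selection recovers whole cells. Anything displayed by a rosetting cell is enriched, whether or not it binds.

Now let V be the adhesin, and let the founders of the selected population also display U. Both transcripts rise, and anti-U staining tracks rosetting. The non-rosetting line can lack U entirely while a few cells transcribe V. These are the same observations expected if U is the adhesin, so they cannot distinguish the candidates.

Only function separates them, and both need testing. Make both NTS-DBLα domains in the first round, measure binding to uninfected erythrocytes, and raise IgG against each for staining and rosette disruption. Assign the variant for which all three agree. Failed disruption alone cannot exclude one, since antibodies sometimes bind without blocking.

Staining also gives a bound. Because stained fractions p and q must fit within one population, at least p + q − 1 of cells react with both antibodies. Co-display is poorly documented, so distinguish it from cross-reactivity using CIDR antibodies, cross-adsorption and two-color staining.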